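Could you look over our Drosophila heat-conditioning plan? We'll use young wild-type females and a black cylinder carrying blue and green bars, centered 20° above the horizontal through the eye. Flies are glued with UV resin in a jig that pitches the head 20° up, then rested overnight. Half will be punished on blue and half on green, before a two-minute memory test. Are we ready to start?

Most people would ask about innate color bias, but punishing each color in half the flies takes care of it.

I'm more interested in a position that is specified relative to the apparatus, while the eye is held at an angle. Learning can depend on where an image lands on the retina, so a display that's right on the drawing can be wrong for the animal.

In front of the fly, retinal elevation is roughly pattern elevation minus upward pitch, which for you is 20° minus 20°, or zero. On black, that tilt impairs color memory, for reasons nobody has established. Heat avoidance can still look healthy, so you'd probably blame your stock for the weak scores.

The bars need to be about 20° above the eye's own equator. Leave them where they are, and adjust the jig to glue heads level. Measure each fly under a scaled eyepiece, holding the clamp as it will sit in the simulator, and reject tilted mounts. Then confirm a heat-off preference in a small batch before starting the series.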